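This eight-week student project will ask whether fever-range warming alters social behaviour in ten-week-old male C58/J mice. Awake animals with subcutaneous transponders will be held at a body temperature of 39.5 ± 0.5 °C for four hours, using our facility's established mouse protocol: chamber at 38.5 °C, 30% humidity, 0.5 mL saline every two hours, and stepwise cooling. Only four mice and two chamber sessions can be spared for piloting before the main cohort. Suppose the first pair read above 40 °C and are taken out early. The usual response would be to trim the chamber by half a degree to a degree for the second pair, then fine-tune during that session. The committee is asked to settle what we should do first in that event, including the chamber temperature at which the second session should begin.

My first question is whether readings above 40 °C would be real. Subcutaneous transponders can differ from core temperature, but air at 38.5 °C cannot passively heat one past 40 °C, and two faulty chips seem unlikely. A chamber running hot or a nearby radiant heater is possible and cheap to exclude. Dehydration is a weak explanation for an early overshoot with saline provided, and 30% humidity already favours evaporation. I would treat the overheating as real.

Is a small trim enough, then? The protocol assumes that a mouse settles about one degree above the chamber, which presumably holds for the strains our facility usually warms. C58/J mice are characteristically hyperactive, with repetitive jumping and backflipping. With so little gradient for shedding heat, extra muscular work could raise body temperature considerably, and these animals may not become still in the warmth as other mice tend to. That is an inference, but it gives me reason to doubt that the established setting is nearly right.

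Nor would the first session tell me how far off it was. Animals removed on crossing 40 °C might have been heading for 40.3 or for 42. Trimming by half a degree to a degree assumes a small overshoot that I never measured. If these mice run, say, three degrees above ambient, a chamber at 37.5 °C still takes them to 40.5 °C. Fine-tuning might not rescue that, since the chamber and the animals both lag, and another removal would use up the pilot. Starting too cool costs only time and still gives me usable plateau readings.

In that event I would first check the chamber with an independent thermometer at mouse height, then begin the second session at a verified 35 °C. I would read the transponders every five minutes, keeping the same removal limit, and raise the chamber by half a degree only once body temperature has levelled off, starting the four hours when the mice reach 39 °C. I am fairly confident that approaching from well below is right, but 35 °C is a cautious starting point, and the holding temperature must come from that session.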